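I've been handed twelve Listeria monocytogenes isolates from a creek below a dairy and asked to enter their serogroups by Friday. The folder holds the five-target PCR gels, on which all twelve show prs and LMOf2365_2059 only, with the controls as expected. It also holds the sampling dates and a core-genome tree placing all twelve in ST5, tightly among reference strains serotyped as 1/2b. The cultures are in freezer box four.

Normally I would read these bands off the key as 1/2b, 3b or 7, and the weakness of doing so is that markers can come and go while the antigens remain. With creek isolates, I think of the 4b clone ST782, which is missing LMOf2365_1900, and of 1/2a strains that have lost lmo0737 and gained LMOf2365_2059. Either would produce this gel on every rerun. When bands are all I have, I need sequence-based relatedness or full O and H serology before committing.

Here, though, the tree already tells me what these isolates are. All twelve sit in ST5, a lineage I clone, among serotyped 1/2b references. That excludes ST782, which belongs to clonal complex 2, and it excludes the 1/2a strains, which belong to lineage II. The placement rests on the core genome, so it is independent of the five PCR targets.

The ordinary reading therefore stands, and I have no reason to thaw cultures or order antisera. I'll enter all twelve as PCR serogroup IIb, serotype 1/2b, cite the existing tree as support, and send off the table.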